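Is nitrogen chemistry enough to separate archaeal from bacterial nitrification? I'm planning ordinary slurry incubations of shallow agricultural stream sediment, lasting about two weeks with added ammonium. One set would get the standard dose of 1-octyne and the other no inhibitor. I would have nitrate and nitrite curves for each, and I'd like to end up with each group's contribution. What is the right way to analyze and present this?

Measure bacterial amoA growth in both sets, and present the inhibited rate as "octyne-resistant nitrification" unless you can show that the bacteria stopped.

In this kind of slurry, the standard 4 µM dose lets ammonia-oxidizing bacteria multiply while plenty of nitrate appears. Replacing the octyne along the way does not prevent it. Your curves cannot tell you who made that nitrate, and labeling it all archaeal makes archaea look more important than they are.

Take sediment for DNA at setup and at harvest, run the qPCR, and compare copies per gram between the two dates. You need the change over time, because abundance alone does not establish activity. Use nitrate plus nitrite for the rates.

If bacterial copies increase only in the uninhibited set, the conventional subtraction is reasonable, though it does not resolve comammox. If both sets stay flat, carry on incubating. If copies and nitrate both increase under octyne, keep the "octyne-resistant" label. More octyne is not proven to stop bacteria while sparing archaea, but if you still need a split, try a dose series first, with the same qPCR at every dose.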